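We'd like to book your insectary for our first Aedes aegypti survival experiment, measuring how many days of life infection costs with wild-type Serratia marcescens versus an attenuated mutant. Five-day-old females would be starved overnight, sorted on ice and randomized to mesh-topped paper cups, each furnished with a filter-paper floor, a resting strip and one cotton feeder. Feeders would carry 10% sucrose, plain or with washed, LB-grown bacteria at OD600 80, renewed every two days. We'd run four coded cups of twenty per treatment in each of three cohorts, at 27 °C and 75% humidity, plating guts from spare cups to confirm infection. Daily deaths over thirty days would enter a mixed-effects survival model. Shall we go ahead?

To count days of life lost to infection, the groups need equally good access to food and water. Overnight starvation and chilling may cause a few early deaths, but both precede randomization and should affect all treatments alike. Washing removes most spent LB and its secreted products, and your temperature and humidity suit Aedes.

The feeder is harder to dismiss, because it is each cup's only source of sugar and water. An OD600 of 80 is a dense slurry, roughly tens of billions of cells per millilitre, and Serratia marcescens ferments sucrose. Over two days at 27 °C, that biomass could deplete the sugar, acidify the liquid and foul the cotton. Females may also avoid it. They could therefore die of hunger or thirst while controls drink clean sucrose, and each renewal would restart the same process.

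The mutant does not control for this, since attenuation may also alter metabolism, secretions or palatability. Gut plating would show that bacteria are present without explaining the deaths, and during continuous feeding it cannot separate colonization from a recent meal. Heat-killed bacteria would not reproduce the fermentation, while a second, clean feeder would let females avoid the dose.

I would make one change before booking: limit exposure to a single feed of roughly a few hours on freshly mixed suspension, then maintain every group on identical sterile 10% sucrose. Include food dye in that meal for all groups so you can retain visibly fed females, and time your planned gut plating to check the starting dose and persistence several days later. I am fairly confident that continuous exposure risks mistaking poor nutrition for virulence, though I cannot say by how much. A single feed may kill fewer mosquitoes, but the days lost would be much more credibly due to infection.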